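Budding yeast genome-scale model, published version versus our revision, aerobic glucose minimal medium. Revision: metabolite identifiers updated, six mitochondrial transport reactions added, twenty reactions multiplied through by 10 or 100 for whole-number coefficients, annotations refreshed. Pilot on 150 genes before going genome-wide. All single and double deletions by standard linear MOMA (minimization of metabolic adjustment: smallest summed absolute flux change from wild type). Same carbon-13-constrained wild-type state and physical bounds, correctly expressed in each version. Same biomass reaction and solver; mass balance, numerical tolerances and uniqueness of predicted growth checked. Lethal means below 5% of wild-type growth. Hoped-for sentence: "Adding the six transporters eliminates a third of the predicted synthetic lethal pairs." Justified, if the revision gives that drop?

That sentence credits the transporters, so let's see whether anything else in the revision could move the predictions. Identifiers and annotations don't enter the optimization, provided they still describe the same network and genes. The biomass reaction, solver and wild-type state are shared, so the 5% cutoff means the same thing in both. You've also checked tolerances and uniqueness of growth, which deals with the solver picking different answers among tied optima.

That leaves the twenty rescaled reactions. Multiplying a reaction's coefficients by 10 leaves the chemistry alone, and the same physical conversion is now represented by a flux one tenth as large. You've converted the bounds and reference fluxes, so the feasible physical states are unchanged by it. For ordinary flux balance analysis, that would settle things.

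But linear MOMA chooses among those states by adding up numerical flux changes. A physical change that used to cost one unit now costs 0.1 or 0.01, so those twenty reactions have become much cheaper to alter. After a deletion, the nearest state to wild type can then be a different one, with different growth. Each version can have a unique, numerically accurate answer and still disagree, because they measure distance differently.

Could twenty reactions account for a third of the pairs? Rescaling can't rescue a pair for which growth is physically impossible. However, MOMA also calls pairs lethal when growth is feasible but the nearest state falls below 5%, and those calls can flip. Many pairs can depend on the same bypass, and one single deletion becoming lethal removes all of that gene's synthetic pairs. The transporters could well be responsible, but this comparison can't tell us.

Fortunately, it's cheap to isolate them. Weighting each rescaled reaction's absolute flux change by its factor of 10 or 100 restores the published distance measure. And since the shared wild-type state doesn't need the new transporters, you can close them without changing the reference.

So the drop alone wouldn't justify the sentence. I'd run the pilot in the revision with those weights restored, comparing the six transporters open against the same six fixed at zero. If opening them removes a third of the pairs, you can say so for the 150 genes tested.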